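Consensus land cover scores are meant to tell a species model what grows where. But they merge several maps, and disagreement spreads a location's score thinly across classes. A plant recorded in badly mapped country can then seem to avoid forest, grassland and cropland alike.

I also read about scoring exploration as the choice of the poorer of two options. Once rewards swap, habit produces that same choice, and keeping only late trials fails because habit lingers. In both cases, something unadvertised moves the number, and ends up in the interpretation.

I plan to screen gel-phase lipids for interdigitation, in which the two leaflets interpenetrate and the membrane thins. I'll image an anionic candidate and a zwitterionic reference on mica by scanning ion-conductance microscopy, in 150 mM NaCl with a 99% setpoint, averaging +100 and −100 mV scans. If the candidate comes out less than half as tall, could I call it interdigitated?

My lipids differ in charge as well as any packing, and charge enters height much as map agreement enters cover. Its direction I have to take from the electrostatics: pipette standoff peaks around neutrality and drops on both sides. Two bilayers that are each 5 nm thick can average roughly 9 nm if zwitterionic and 3 nm if anionic. I could get my result with no thinning whatever.

Averaging is my version of keeping late trials, a precaution that leaves the problem in place. Reversing bias roughly mirrors the standoff curve, so strongly charged surfaces still look low. I'll use h(−100) − h(+100) for charge instead, multiplying nanometres by 5.8 to estimate the contrast with mica in mC/m². Before claiming any thinning, I'll measure each lipid's step onto a second layer of itself, or measure both by atomic force microscopy at about 100 pN.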